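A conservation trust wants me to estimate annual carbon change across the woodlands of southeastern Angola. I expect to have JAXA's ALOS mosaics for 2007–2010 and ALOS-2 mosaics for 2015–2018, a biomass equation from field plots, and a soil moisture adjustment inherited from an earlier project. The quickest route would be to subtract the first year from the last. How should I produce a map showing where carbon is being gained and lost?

I should cross-calibrate the sensors and build multi-year composites that downweight anomalous years. A two-year difference can contain path stripes and a sensor offset of about 1 dB, both resembling carbon change. In practice moisture doesn't fully explain the discrepancy between sensors, so my inherited adjustment alone could leave false change.

First I'll consider dropping any widely striped year. I'll calibrate at stable sites, excluding wetlands and steep slopes, and hold other stable sites back. This step is essential because screening misses bias shared by a whole period, though it also erases real average growth at the calibration sites.

Then I'll aggregate to one hectare and calculate 100 × (late − early) / (early × years elapsed) in linear power for every early–late pair, giving 16 maps if I keep all years.

Within a window 240 km across track by 90 km along track, I'll split each map into segments by days between acquisitions. Each segment gets three statistics: its first and third quartiles of change, and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs. I'll flag it if any statistic falls outside its 10th–90th percentile range across that window's segments and pairs. I'll shift the window by one-third, repeat, and mask an area from a pair when more than half its windows flag it.

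I'll average each period at full resolution, first trying each year's count of surviving pairs as its weight. After weighting acquisition dates likewise, I'll convert to biomass, subtract and divide by each pixel's interval. I'll note that disturbances lasting a year or two can be missed and that backscatter saturates around 50–75 Mg C/ha.

This screening is workable, but isn't shown to beat plain averaging or moisture correction. The inherited adjustment stays if it reduces stripes and false change at the held-out sites. I'll release the screened map only after confirming that path edges fade, known clearings remain and those sites change less than with plain averaging.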